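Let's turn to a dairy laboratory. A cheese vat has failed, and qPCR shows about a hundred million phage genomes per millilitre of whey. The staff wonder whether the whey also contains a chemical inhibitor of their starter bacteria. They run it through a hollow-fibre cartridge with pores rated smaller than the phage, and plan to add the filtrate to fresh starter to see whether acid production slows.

Suppose that cartridge removes 99%. You still have a million genomes per millilitre, and if those represent infectious phage, the culture may collapse anyway. Pore ratings are nominal, so choose your membrane by whether its filtrate infects.

Multiply the remaining concentration by the volume added. Then run plaque assays on the susceptible starter with filtrate, untreated whey and sterile medium. If filtrate gives plaques, refilter or tighten the cutoff before blaming a chemical. Cutoffs established for other viruses may not transfer, and a negative assay only puts infectivity below your detection limit.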